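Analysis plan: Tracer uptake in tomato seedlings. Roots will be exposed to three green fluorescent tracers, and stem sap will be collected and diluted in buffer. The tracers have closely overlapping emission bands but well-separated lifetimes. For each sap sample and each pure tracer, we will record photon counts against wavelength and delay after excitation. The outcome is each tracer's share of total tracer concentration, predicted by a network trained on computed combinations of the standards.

**Training data.** Standards will be measured in identically diluted tracer-free sap at equal exposure. After background subtraction and cropping from the peak, each will be divided by its concentration to give P_k. We will generate M = Σ f_k P_k over all fractions f_k, drawing on different replicates.

**Primary preprocessing.** Wavelengths too faint to give repeatable lifetimes will be excluded from every matrix. Only after summation will we calculate X(λ,t) = M(λ,t)/A(λ), where A is that wavelength's peak height in that matrix. Sap recordings will undergo the same operations before being flattened for the network.

**Rationale.** Dividing by a single overall maximum would preserve spectral shape, which a network can learn more readily than decay rates. Slight spectral departures in sap could then masquerade as selective uptake, shifting shares by ten points or more despite excellent synthetic validation.

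**Verification.** Because this approach has little validation, we will assess both normalizations on sap spiked at known ratios, looking particularly for tracers predicted near zero. Spectral shape will be retained if lifetimes prove similar in sap.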